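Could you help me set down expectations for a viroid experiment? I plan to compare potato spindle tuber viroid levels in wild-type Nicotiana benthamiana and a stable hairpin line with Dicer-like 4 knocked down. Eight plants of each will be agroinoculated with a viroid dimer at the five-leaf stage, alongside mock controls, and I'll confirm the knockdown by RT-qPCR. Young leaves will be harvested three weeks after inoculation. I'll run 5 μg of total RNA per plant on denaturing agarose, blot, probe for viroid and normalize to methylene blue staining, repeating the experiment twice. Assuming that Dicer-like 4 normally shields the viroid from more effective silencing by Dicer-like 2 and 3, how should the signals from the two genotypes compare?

A hairpin against Dicer-like 4 relies partly on the very enzyme it targets, so the knockdown will probably be incomplete. That is unlikely to spoil the comparison. Residual DCL4 and the other Dicers can still process the hairpin and sustain silencing, and your RT-qPCR will confirm the reduction. Remaining activity would make the difference smaller without reversing it.

On your assumption, the knockdown plants should give a weaker viroid signal than wild type after normalization to methylene blue. With less DCL4 competing for viroid RNA, more passes to DCL2 and DCL3, whose 22- and 24-nucleotide products would suppress the infection more effectively. Expect a strong full-length band, about 359 nucleotides, in infected wild-type plants, a fainter one on average in the knockdowns, and none in either set of mocks.

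The model predicts the direction but gives no particular fold change. Individual plants may overlap, because systemic infection varies, so compare the normalized values for the eight plants per genotype within each experiment and look for the same reduction in the repeats.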